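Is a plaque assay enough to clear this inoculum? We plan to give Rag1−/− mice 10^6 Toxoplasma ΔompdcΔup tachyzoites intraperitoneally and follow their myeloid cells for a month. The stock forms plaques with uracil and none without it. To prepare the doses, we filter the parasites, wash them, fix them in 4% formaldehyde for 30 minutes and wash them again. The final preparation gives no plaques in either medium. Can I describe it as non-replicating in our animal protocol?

**Best answer:** Yes, you can. A negative plaque assay can mislead when you inject a live auxotroph, because traces of host nutrient may support slow growth without reversion, which can kill immunodeficient mice. In that case you would measure the uracil concentration at which growth begins and compare it with that of a strain those mice tolerate. Your parasites are fixed, however, and dead cells cannot use uracil at any concentration. The blank supplemented culture is the usual check that inactivation worked. Keep that check for each batch and call the inoculum non-replicating.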